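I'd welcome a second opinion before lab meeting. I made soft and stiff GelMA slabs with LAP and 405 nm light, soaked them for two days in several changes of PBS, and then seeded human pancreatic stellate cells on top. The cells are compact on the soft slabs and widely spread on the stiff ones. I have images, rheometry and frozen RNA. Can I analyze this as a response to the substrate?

Shape differences like these arise because attached cells pull against their support. A stiff surface resists that pull and favors spreading and activation, while a soft one tends to leave cells compact.

Roundness can mean something else when stellate cells are present while LAP is illuminated. They can then be killed, probably by radicals, which is the reason to give 5 mM N-acetylcysteine for two hours and wash it out before encapsulation. Your cells arrived after two days of soaking, when those short-lived radicals were long gone. You have no need for that treatment and can proceed with your intended analysis.

Outline the cells with the slab identities concealed, measure area and circularity, and plot the means for each independent experiment against the measured modulus. Keep seeding density and imaging time matched, and include your normal viability check. Then measure ACTA2 and CTGF in the RNA. Higher expression together with greater spreading would support activation on the stiffer substrate. If you varied stiffness through GelMA concentration, mention that adhesion site density may also differ.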